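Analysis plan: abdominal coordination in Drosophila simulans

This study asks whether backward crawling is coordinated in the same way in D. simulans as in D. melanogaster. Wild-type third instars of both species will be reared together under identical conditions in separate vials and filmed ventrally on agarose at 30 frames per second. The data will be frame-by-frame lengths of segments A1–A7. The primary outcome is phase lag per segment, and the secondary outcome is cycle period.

Every larva should be filmed with one dental floss filament tied around its thorax and left on, indenting but not cutting the body. In D. melanogaster, this produces backward bouts of 3–10 waves with abdominal phasing close to that of the isolated nervous system. Unprompted reversals are too rare and short for spectral analysis, and touch provides no sustained drive.

Transfer to D. simulans is unverified. A pilot will therefore confirm that tied larvae make repeated waves and will settle a tying procedure for both species. We will record the fraction of each that responds.

Only straight bouts containing three or more waves will qualify. Each segment's multitaper coherence with A7 will be evaluated at A7's dominant frequency, f, and must be significant. Unwrapped phase in degrees will be regressed on segment number, and the absolute slope divided by 360 will give the lag in cycles. The period will be 1/f. Species will be compared using one mean per larva.

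Conclusions will concern constriction-induced abdominal movement and will not extend to thoracic motion, spontaneous speed or natural reversal rates.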